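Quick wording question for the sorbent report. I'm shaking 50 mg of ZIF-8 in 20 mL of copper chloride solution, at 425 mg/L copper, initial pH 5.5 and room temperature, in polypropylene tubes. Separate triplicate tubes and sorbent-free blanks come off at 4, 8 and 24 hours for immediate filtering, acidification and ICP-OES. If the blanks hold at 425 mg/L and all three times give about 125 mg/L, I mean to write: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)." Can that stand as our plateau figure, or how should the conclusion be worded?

The arithmetic holds. Each tube starts with 8.5 mg of copper and ends with 2.5 mg in solution, so 6.0 mg has been removed by adding 50 mg of solid, giving 120 mg/g. With nearly 30% of the copper remaining, the plateau is not the trivial result of exhausting the solution.

During shaking, copper has several possible destinations. It can bind to the framework, exchange with zinc, or precipitate as a hydroxide or basic chloride if ZIF-8 raises the pH. The framework may also partly dissolve. Sorbent-free blanks cannot distinguish these routes, which would undermine a claim about adsorption capacity on intact ZIF-8. The proposed sentence, however, claims only removal from solution per gram added, and that remains true for all of them.

At filtration, the solid and its copper are discarded. Blanks holding at 425 mg/L exclude appreciable loss to the polypropylene or the filter itself. Fine particles could pass through and dissolve on acidification, understating removal, but nothing stated suggests substantial breakthrough, and filtration is the normal operational definition of dissolved metal. Filtering immediately fixes the contact time, and acidifying afterwards avoids stripping copper from the bulk solid. A 300 mg/L difference is far beyond ordinary ICP-OES error.

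That leaves the words "levelled off". Separate tubes mean that sampling never alters the liquid-to-solid ratio, and agreement among triplicates across a sixfold span of time supports a plateau. Removal may have finished well before four hours, and the solid may continue changing after a day, but the sentence is confined to the measured window. "Under these conditions" likewise restricts it to this dose and starting concentration.

If the results come out as described, I am confident that the figure and the sentence can stand as written: "Under these conditions, copper removal from solution levelled off at about 120 mg per gram of ZIF-8 added (4–24 hours)."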